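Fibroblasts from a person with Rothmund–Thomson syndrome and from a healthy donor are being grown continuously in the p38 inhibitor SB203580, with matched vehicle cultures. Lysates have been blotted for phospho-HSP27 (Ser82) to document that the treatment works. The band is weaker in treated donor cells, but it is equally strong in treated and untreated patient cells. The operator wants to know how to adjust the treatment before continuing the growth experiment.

Recording this as failed inhibition could condemn a treatment that is working. In Rothmund–Thomson fibroblasts, phospho-HSP27 can stay at full strength while p38 is blocked. HSP27 lies two steps down the pathway: p38 activates MK2, and MK2 phosphorylates Ser82, a site that other kinases can also use. A response in donor cells does not validate the marker in patient cells.

Leave the dose alone and examine MK2, the direct substrate of p38.

1. Harvest vehicle and drug cultures of each strain while they are young and cycling, since senescence can move p38 activation in either direction.
2. Run the pairs side by side on a gel that separates 45–50 kDa well. Choose a loading control outside that region.
3. Probe for total MK2.
4. Find the doublet in each vehicle lane. Its slower, upper band is activated MK2. Without this doublet, the test is inconclusive.
5. Score inhibition as successful if the drug removes the upper band and leaves the lower one. You may compare upper/(upper + lower) intensity between lanes, although no cutoff has been validated.
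6. Check the band's position against cells given 30 μM anisomycin for 45 minutes. Treat some lysate with phosphatase, which collapses a phosphorylation shift but leaves an isoform in place.

If the upper band persists, check the drug stock and dosing schedule. If it disappears, continue the experiment. The remaining HSP27 phosphorylation is probably independent of MK2, and you should not add drug to remove it. Phospho-p38 cannot settle the matter, because SB203580 blocks catalysis and that band may even rise.

The evidence for this behavior is qualitative and covers few strains, and the mechanism is unknown. If lysate allows, blot phosphorylated and total HSP27 alongside MK2, and rely on phospho-HSP27 only in strains where it follows MK2 under your own schedule.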